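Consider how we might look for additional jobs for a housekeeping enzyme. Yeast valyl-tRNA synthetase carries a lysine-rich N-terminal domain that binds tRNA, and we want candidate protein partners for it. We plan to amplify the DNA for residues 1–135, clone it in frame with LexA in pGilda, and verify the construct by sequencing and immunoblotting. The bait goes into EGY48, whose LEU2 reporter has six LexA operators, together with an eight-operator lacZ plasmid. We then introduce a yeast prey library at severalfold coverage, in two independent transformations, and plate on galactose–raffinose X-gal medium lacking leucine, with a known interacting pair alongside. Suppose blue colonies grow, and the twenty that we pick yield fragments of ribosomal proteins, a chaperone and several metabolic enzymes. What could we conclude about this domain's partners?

If all twenty candidates proved false, the planned controls could still look perfect. Sequencing and immunoblotting establish that the bait is made, and the known pair establishes that the reporters work. None tests whether the bait activates transcription alone.

That possibility is substantial here. A lysine-rich domain is not a classic acidic activator, but a short stretch can suffice, and reporters with six and eight operators are very sensitive. Both respond to the same bait, so growth and blue colour are not independent confirmation, and a second transformation would repeat the error. Self-activation would recover essentially random library inserts, and ribosomal proteins, chaperones and metabolic enzymes are just the usual background. Nonspecific or RNA-bridged binding by this basic domain could also recover ribosomal proteins, although it explains the varied enzymes less well.

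No partners can therefore be assigned, and the likeliest reading is a self-activating bait with incidental prey. The bait should be tested with empty prey vector on the same galactose–raffinose medium, since glucose would switch off pGilda and give false reassurance. Growth and blue colour would call for removing the activating segment or using less sensitive reporters before rescreening. If the bait is silent, the prey need retesting against unrelated baits and by RNase-treated pull-down.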